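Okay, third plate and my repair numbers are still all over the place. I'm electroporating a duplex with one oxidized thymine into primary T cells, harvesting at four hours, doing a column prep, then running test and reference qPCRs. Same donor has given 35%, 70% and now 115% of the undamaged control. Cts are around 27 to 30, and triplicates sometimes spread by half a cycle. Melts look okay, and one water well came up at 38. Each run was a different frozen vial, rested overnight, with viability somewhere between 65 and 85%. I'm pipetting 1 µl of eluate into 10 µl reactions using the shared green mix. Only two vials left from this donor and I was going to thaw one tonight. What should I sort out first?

Don't thaw tonight. First separate assay problems from prep variation: half a cycle is about 1.4-fold, so pipetting probably explains only part of your threefold range.

1. Compare untransfected damaged and undamaged duplexes. You need several cycles' separation, so the undamaged complementary strand mustn't amplify. For thymine glycol, try a primer ending one nucleotide past the lesion, which hinders extension. Test neighboring positions too, since sequence may matter. Use non-proofreading Taq, as proofreading mixes can nearly erase the separation.
2. Rerun all saved eluates on one plate, using 4 µl of a 1:4 dilution and fresh mix. If the results converge, the problem was the qPCR.
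3. Include duplex standards and a 1:16 eluate dilution. Look for 90 to 110% efficiency and two cycles between eluate dilutions. A smaller gap suggests inhibition, so repurify.
4. If differences persist, suspect the cells or leftover extracellular duplex. Practice on another donor with dead-cell removal, DNase before lysis and duplicate electroporations.

Include time-zero harvests of both duplexes next time, since lesion bypass gives signal without repair. The water well at 38 is negligible.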